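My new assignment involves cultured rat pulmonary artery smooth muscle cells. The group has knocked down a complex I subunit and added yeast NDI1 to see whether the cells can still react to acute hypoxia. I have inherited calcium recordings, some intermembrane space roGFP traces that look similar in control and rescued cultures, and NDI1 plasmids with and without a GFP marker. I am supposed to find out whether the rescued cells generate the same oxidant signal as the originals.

These traces arise when oxidants shift the redox state of roGFP in the compartment where it sits. Peroxide can cross membranes, so an intermembrane space probe reports what reaches it, wherever it was made. Two matching traces could therefore have different sources.

NDI1 faces the matrix. When oxygen is scarce and reduced ubiquinone builds up, it may stall and spill electrons on that side. In mouse glomus cells, it turns the usual hypoxic fall in matrix ROS into a rise while the intermembrane space looks normal. That makes the matrix the measurement I most need. The evidence is narrow, the mechanism is inferred, and glomus mitochondria are unusually oxygen-sensitive, so I must establish the direction in smooth muscle myself.

First, I'll express matrix roGFP and use the unmarked NDI1 plasmid, because GFP would contaminate the ratio. I'll prepare control and knockdown cultures, each with and without NDI1. Controls carrying NDI1 count as an experimental group, since the enzyme can dominate even with complex I present.

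Next, I'll record each cell without interruption before, during and after hypoxia. I'll subtract background at both excitation wavelengths and calculate R = F400/F484, then ΔR = R(hypoxia) − R(baseline), reading before reoxygenation. Positive values mean oxidation. Once the trace recovers, 0.1 mM hydrogen peroxide will show whether the probe responds.

Then I'll compare signs across the four groups, using pilot recordings to judge the size and variability.

Finally, I'll image NADH autofluorescence with 1 µM rotenone. Where complex I carries the response, rotenone should raise NADH and prevent a further hypoxic increase. Where NDI1 does, rotenone should do little and the increase should persist, perhaps with different timing.

Reversible matrix oxidation found only with NDI1 would mean that the signal's location has changed. Whether it causes the calcium response would remain a separate question.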